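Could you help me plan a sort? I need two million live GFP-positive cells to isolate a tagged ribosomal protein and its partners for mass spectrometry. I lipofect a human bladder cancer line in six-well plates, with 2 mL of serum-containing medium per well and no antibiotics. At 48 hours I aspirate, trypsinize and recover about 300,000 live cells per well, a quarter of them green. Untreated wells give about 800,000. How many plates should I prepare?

Most people would divide two million by the present 75,000 green cells per well and prepare 27 wells, plus extras for sorting losses. That accepts the disappearance of over half your culture. Much of that gap may be apoptosis triggered by lipofection, with the dead cells leaving through your aspirator. Serum and the absence of antibiotics do not necessarily prevent it. Blocking caspases can raise both the number of survivors and the share that turn green, so try that before scaling up.

1. Make a 50 mM stock of the pan-caspase inhibitor Q-VD-OPh in DMSO.
2. Twenty minutes before transfecting, bring the complete medium to 100 µM. The stock volume is final concentration times well volume divided by stock concentration, or 4 µL for your 2 mL.
3. Add the complexes to that same medium and leave the inhibitor there until the 48-hour harvest. Any replacement medium must contain it too.
4. Run this in triplicate beside transfections with 0.2% DMSO and untransfected wells. Include 10 and 30 µM at equal DMSO, since the best dose is unknown.
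5. Combine each well's medium with its trypsinized cells. Count them, then measure dye exclusion and GFP.
6. Multiply total cells by the viable fraction and by the green fraction among viable cells. Choose the lowest dose that gives the full yield, and look for reduced PARP cleavage to confirm that apoptosis was blocked.

Now divide two million by the product of that yield and your sorter's recovery fraction. Divide by six and round up to get the number of plates.

Use your pilot figures for this, because support for the treatment is limited to a couple of cancer lines with Lipofectamine 2000. Rescued cells may still be stressed, so verify any stress-related binding partners independently, and avoid the inhibitor if the interactions you seek depend on caspases.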